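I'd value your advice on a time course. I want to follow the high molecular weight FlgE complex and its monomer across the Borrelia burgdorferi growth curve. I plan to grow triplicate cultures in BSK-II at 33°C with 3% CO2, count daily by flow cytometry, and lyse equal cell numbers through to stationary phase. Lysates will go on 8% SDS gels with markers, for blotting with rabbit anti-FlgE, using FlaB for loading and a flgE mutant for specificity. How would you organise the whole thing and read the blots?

SDS and heat separate ordinary hook subunits, while cross-linked FlgE stays near the top of the gel, so each lane reports the balance between linked and free protein. Borrelia does change its proteins in culture, which makes me consider whether the complex could be peculiar to BSK-II. But those changes chiefly involve host-adaptation proteins such as surface lipoproteins, whereas cross-linking is chemistry intrinsic to assembled FlgE. Your question is about growth in culture anyway, so I'd go ahead.

I'd start all three cultures at about 10^5 cells/ml and sample daily until two or three days into the plateau, taking larger volumes early. Wash away medium protein, freeze the pellets and process them together. Run each culture's series on one gel with the mutant, keeping transfer conditions constant and exposures unsaturated.

Then I'd plot complex and roughly 50 kDa monomer, each normalised to FlaB, against the growth curve. Complex dominating throughout would mean cross-linking keeps pace with hook assembly. Monomer giving way to complex late would suggest that linking catches up as growth slows.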